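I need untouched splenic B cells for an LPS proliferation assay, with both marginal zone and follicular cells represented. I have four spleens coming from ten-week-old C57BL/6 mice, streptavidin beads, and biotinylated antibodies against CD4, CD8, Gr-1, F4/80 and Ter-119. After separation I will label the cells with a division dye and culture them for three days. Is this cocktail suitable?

The usual first choice is negative selection with just such a cocktail, and it is right here. Anti-CD4 becomes a concern with rat spleen, where most marginal zone B cells bear CD4 and would be expected to leave with the beads. Your donors are mice, whose marginal zone B cells lack it, so keep the antibody in.

Incubate the splenocytes with the cocktail, wash, add the beads and collect the unbound fraction. Check CD19 purity and the CD21/CD23 subset profile as you normally would, then label the cells and start your cultures.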